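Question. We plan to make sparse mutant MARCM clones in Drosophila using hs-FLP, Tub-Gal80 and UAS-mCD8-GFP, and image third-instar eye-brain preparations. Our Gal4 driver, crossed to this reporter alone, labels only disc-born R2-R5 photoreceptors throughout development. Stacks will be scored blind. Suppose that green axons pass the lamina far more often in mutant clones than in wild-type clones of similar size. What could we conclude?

Model answer. The scoring treats every green axon as clonal, which relies on a repressor keeping other cells dark. Repression can be incomplete, and whatever escapes is then credited to the clones. With GMR-Gal4, for example, Bolwig's nerve, the larval optic nerve, is GFP-positive despite Tub-Gal80 and can mimic an overshooting axon.

However, a driver can escape repression only in cells where it is active. This one leaves the larval photoreceptors unlabeled even with no Gal80 present, so their nerve cannot supply a false green projection.

The ordinary reading therefore stands. Compare the fraction of labeled axons passing the lamina in the two genotypes, as planned. A clear excess in the mutant supports the conclusion that the gene is needed for R2-R5 axons to stop there reliably.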